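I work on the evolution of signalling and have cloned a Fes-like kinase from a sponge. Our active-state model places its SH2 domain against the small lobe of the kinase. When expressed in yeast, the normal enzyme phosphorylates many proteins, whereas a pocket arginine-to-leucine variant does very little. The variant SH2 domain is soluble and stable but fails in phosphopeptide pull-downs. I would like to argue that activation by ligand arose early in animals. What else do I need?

Written up now, your result could present a side effect of leucine as an ancient regulatory mechanism. Even a stable SH2 domain may have an altered kinase-facing surface. The evidence for this comes from a single Fes substitution, so check your own protein.

1. Use your model to list the residues touching the small lobe.
2. Make both sponge domains with ¹⁵N, plus ¹³C/¹⁵N material for backbone assignment.
3. Take a ¹H-¹⁵N HSQC spectrum of each in the same buffer, at equal temperature and concentration. Leave peptide out, because you need to see what leucine does by itself.
4. Compute Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Take the barely moving majority as background, and pick out shifts roughly two standard deviations above it, along with missing peaks.
5. Check those residues against your contact list. This is the deciding step.

An unaffected interface, with changes only around the pocket, strengthens your argument. Otherwise, hold back the evolutionary claim and ask directly whether phosphopeptide stimulates the purified wild-type sponge kinase.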